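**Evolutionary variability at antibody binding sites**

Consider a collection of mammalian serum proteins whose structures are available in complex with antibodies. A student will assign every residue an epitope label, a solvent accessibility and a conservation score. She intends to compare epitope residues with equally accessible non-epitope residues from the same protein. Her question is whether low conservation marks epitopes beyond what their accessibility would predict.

Her design leaves out most buried residues. That omission lowers all-residue AUC when one builds an amino acid propensity table and sums it spatially to rank an entire antigen. Here, however, the question is what conservation adds beyond accessibility, and matching is correct. Cores tend to be conserved, so including them could make epitopes appear variable merely through being exposed.

Pair residues by accessibility within each protein, calculate the conservation differences, and estimate an interval for their mean by resampling protein families. The student should proceed with her matched controls.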